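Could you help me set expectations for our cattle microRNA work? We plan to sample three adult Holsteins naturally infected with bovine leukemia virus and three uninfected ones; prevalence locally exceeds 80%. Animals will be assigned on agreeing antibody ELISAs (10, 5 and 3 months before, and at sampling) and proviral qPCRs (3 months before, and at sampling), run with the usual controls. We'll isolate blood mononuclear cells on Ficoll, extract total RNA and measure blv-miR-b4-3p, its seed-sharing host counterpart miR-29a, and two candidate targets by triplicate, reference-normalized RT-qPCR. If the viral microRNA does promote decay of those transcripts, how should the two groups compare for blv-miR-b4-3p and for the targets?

You should detect blv-miR-b4-3p in the infected cows and see only background in the controls. If it promotes decay of the two transcripts, both should be lower in the infected group.

The viral microRNAs are transcribed by RNA polymerase III and remain abundant even when viral protein expression is largely silent. Only some mononuclear cells carry the provirus, so the fall in targets may be modest, and should be clearest in animals with high proviral loads. Similar miR-29a levels in both groups would argue against the host microRNA explaining the difference.

With prevalence so high, could a control be infected but not yet positive? Provirus and antibodies generally become detectable within weeks, so an adult that had stayed negative for ten months would have to have caught the virus just before sampling. That is unlikely, and a cow with too few infected cells to register by qPCR would also have too few for the microRNA to shift bulk target levels. You can treat your controls as uninfected.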